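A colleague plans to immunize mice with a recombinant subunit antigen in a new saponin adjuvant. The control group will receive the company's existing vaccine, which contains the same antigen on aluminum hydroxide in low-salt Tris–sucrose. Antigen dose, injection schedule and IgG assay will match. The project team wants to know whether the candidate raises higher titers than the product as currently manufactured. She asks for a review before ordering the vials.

Low salt matters when a control is meant to show what alum can achieve. With influenza hemagglutinin stem protein in mice, omitting NaCl lowers titers and protection even while adsorption exceeds 90%, so that benchmark needs about 140 mM NaCl. Her question, however, concerns a particular manufactured vaccine. Its buffer is part of the product, and adding salt would create a control the company does not make. She should order the vials, use them unchanged, and report the result as a comparison with that product.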